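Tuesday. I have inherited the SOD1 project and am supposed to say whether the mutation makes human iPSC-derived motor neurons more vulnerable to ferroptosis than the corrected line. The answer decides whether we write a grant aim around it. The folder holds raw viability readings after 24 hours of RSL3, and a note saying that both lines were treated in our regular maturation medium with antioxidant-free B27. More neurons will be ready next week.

Before comparing genotypes, I need to know what "regular" includes. If it means β-mercaptoethanol (BME), both lines could be shielded and a real difference could vanish. My instinct says a cysteine-supplying additive shouldn't matter when RSL3 hits GPX4 downstream, but BME can protect there too, and changing the B27 doesn't remove it.

If it is listed, I'll split each line into wells with and without BME, keeping density and other supplements equal. The BME-free wells need a thorough medium change and their own drug dilutions, and their vehicle controls must stay healthy. Everything gets 24 hours of RSL3, halving from 2 µM to under 1 nM.

For each line and medium, viability is 100 × (treated − blank) / (vehicle − blank). Labs disagree about this protection, so I'll measure ours as EC50 with BME over EC50 without, giving a lower bound if protected cells stay above half viability.

The grant decision should rest on BME-free EC50s across independent differentiations, backed by rescue with 1 µM liproxstatin-1 and BODIPY-C11 oxidation in GFP-free cells.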